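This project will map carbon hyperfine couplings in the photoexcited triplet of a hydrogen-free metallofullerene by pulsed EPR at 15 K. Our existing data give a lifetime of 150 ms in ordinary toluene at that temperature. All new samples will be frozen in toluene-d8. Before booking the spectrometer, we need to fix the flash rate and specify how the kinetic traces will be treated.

The lifetime in toluene-d8 will be treated as unknown. With total decay below 7 s⁻¹, a solvent contribution of order 1 s⁻¹ is appreciable, and deuteration may reduce it although the cage itself is unchanged.

For scheduling, we will multiply 150 ms by 1.4, giving 210 ms. This factor is thinly supported and will not enter any reported result. Applying f ≤ 1/[τ ln(1/r)] with a surviving fraction r of 0.01 gives about 1 Hz, so acquisition will begin at 0.8 Hz.

Echo intensity will be collected at delays extending to 1.1 s. Early polarization loss will be fitted separately from the thermalized, absorptive tail. The tail will define τ only if spin–lattice relaxation is much faster. We will then recalculate f and accept it if halving it leaves both τ and the signal per shot unchanged.

Any isotope effect will be expressed as Δk = 1/τ_H − 1/τ_D, using identically degassed and frozen tubes, since oxygen and glass quality could also alter decay. Each lifetime will be reported with its temperature, matrix and isotopic composition.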